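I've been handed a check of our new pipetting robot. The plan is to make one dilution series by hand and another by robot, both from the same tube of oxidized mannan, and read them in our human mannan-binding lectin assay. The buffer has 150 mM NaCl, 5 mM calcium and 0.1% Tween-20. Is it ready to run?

A comparison in one stock buffer makes me pause, since a fixed condition can shortchange whichever candidate it suits less. That happens when oxidized mannan is set against native mannan: 5 mM calcium can overstate its deficit, even in great excess over the carboxylates, and 30 mM or more closes some of the gap.

But that distortion needs two materials with different requirements. Both my series come from one tube. Whatever the buffer does to one, it does equally to the other, so it can't favour hand or robot.

I'll run the plan as written, with blanks and triplicate series, and compare means and scatter over the unsaturated part of the curve.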